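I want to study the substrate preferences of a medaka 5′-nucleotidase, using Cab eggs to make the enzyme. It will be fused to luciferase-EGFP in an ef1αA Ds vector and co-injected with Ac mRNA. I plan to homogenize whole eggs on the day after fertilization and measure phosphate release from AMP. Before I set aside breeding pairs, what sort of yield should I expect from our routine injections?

Our routine puts the needle in the cytoplasm, and that may give me less than these eggs could make. It is the right site for expression in the embryo's own cells, but my homogenate will include everything in the egg.

For luciferase-EGFP alone, this vector with Ac mRNA gives between three and four times the activity per unit protein when it goes into the yolk. Fluorescence then sits mainly in the yolk, so the surplus is probably protein outside the embryo proper. The promoter matters, since β-actin gets no such benefit, and I'll keep ef1αA.

Yolk injection can produce active medaka nucleotidase fusions, so I have good reason to expect working enzyme. I can't borrow the multiplier for a fusion, though, and will get my own figure this way.

First, I'll prepare one mixture with plasmid at 10 ng/µL and Ac mRNA at 100 ng/µL.

Next, I'll divide a clutch at the one-cell stage. A third will get 2–4 nL in the yolk, a third will get a matching volume in the cytoplasm, and a third will be left alone. The untouched eggs matter because egg extract brings its own phosphate and phosphate-releasing enzymes.

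I'll write down how many I inject and hold them at 28°C for a day, allowing for about three in ten to die after yolk injection and two in ten after cytoplasmic injection. Then I'll lyse the fluorescent eggs and the controls whole and measure the nucleotidase activity itself. Counting green eggs won't rank the sites, as most survivors fluoresce even at low yield.

Finally, I'll take each pool's total activity, subtract the background of an equal number of uninjected eggs, and divide by the number I injected. After a few clutches, I'll stay with the yolk if it leads, and use the winning yield to decide how many pairs to reserve.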